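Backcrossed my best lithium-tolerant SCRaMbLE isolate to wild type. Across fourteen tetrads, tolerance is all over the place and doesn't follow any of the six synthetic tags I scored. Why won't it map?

Most likely, tolerance depends on more than one change, and fourteen tetrads are too few to resolve them. A single locus should segregate 2:2 even if none of your tags is linked to it. I'd consider these causes in order:

1. Several loci contribute, possibly including background differences. Check the ENA cluster, whose copy number varies between strains and strongly affects lithium tolerance. Crossing to the unSCRaMbLEd parental background removes much of this noise.
2. The isolate was never rearranged, so tolerance has no reason to follow your tags. Induction favors cells that escape recombination, and unless you also selected for a Cre reporter, many tolerant colonies can be unrearranged even when the uninduced plate is blank.
3. The isolate is aneuploid or diploid, or a large rearrangement produces unbalanced spores. Poor spore viability is a clue. Check read depth and DNA content, then continue from a tolerant euploid segregant.
4. The assay blurs the classes. Retest with matched inocula at three LiCl concentrations, with both parents on every plate. Score auxotrophies and petites too, since they can shift salt tolerance.
5. Cre is still present and rearranging things. Confirm plasmid loss before crossing again.

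Start by retesting the spores you have and sequencing the isolate alongside its parent. Then score any new junctions and copy number changes, since PCRTags only report nearby synthetic ancestry and can miss a relocated segment. If there are none, look for point mutations across the genome.

If it still won't map, phenotype about 200 random spores and sequence pools of the 20 to 30 most and least tolerant. Confirm candidates by rebuilding them in the parent.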